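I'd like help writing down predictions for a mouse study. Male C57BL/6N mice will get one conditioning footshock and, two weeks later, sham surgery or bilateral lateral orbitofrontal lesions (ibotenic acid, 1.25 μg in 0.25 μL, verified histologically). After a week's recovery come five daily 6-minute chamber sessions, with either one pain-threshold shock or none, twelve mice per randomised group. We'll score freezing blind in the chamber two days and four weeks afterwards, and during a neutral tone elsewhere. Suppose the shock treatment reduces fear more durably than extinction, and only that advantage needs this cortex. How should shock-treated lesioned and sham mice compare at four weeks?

On your hypothesis, sham mice given the weak shocks keep their fear low, whereas extinguished mice show spontaneous recovery by four weeks. The lesion should remove that extra durability while sparing ordinary extinction, which the shock-treated mice also get through their chamber exposure. Because surgery follows conditioning, initial learning is matched.

Freezing is measured as immobility, so could altered activity imitate this? The lesion would have to make mice substantially less mobile, and selectively so after shock treatment and at the late test. A general motor change would also appear in lesioned extinction mice, at two days and during the neutral tone, so your comparisons already separate it from returning fear. Hyperactivity would, if anything, shrink the predicted difference.

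At four weeks, then, shock-treated lesioned mice should freeze more in the chamber than shock-treated shams, rebounding to about the level of the two extinction groups, which should resemble each other. Freezing should be fairly low in all groups at two days, and the key result is a lesion-by-treatment interaction at four weeks.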